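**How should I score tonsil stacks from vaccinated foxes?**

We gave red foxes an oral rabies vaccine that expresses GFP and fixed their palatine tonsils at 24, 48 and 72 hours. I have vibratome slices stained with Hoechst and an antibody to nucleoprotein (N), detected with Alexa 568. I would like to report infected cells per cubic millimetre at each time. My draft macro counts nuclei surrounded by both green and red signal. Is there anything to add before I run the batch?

**Best answer:** Your series extends past 24 hours, when the two markers still coincide. From day 2, N accumulates while some strongly stained cells show no GFP, so your macro would selectively undercount the later samples.

Find foci in the red channel. Count every nucleated cell whose cytoplasmic N exceeds a threshold set from unvaccinated and secondary-only controls, then record its GFP status. Divide double-positive plus N-only cells by the entire surveyed volume, including empty regions. Evidence for the mismatch is limited and qualitative, so report your own N-only fraction at each time.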